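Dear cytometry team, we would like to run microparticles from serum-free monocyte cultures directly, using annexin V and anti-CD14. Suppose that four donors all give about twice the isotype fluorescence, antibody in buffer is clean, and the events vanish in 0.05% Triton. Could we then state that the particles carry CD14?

All of those checks leave one combination untried, which is your probe on similar material without its target. Incidental sticking is reproducible and needs something to stick to, so it can pass as real binding until that combination is tested.

Here, Triton shows that the events are vesicles, the buffer tube has no membranes, and the isotype may simply be less adhesive. Antibodies can double the isotype signal on microparticles that lack their antigen, so your statement could be a false positive.

Please add several preparations from cells confirmed to be CD14-negative, ideally of two types, made just like your monocyte particles. We will stain equal amounts with the same clone, fluorochrome and concentration, and subtract their signal from yours, treating annexin V-positive and annexin V-negative events separately. You can claim CD14 if the remainder reliably exceeds the variation among the negatives. Otherwise, write "no specific staining was detected", which leaves open that some CD14 is present.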